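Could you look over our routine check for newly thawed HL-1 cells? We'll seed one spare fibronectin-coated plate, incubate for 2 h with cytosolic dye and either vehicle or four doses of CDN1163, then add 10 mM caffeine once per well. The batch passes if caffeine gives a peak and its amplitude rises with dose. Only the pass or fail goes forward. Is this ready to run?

Whenever a control compound has more than one effect, I ask what its response is being used to prove, because any number scaled to it carries all of those effects along.

After 2 h, CDN1163 both heightens the caffeine peak and delays recovery. Expect half-decay to climb with dose from around 3 s towards 50 s, perhaps through slower Na⁺/Ca²⁺ exchange. That swells the area and may add to the peak, so using it as 100% could shortchange activators that leave clearance alone.

You, however, are asking only whether these cells give the familiar response to a familiar drug. A dose-dependent rise in amplitude answers that, whatever share of it comes from slower clearance, and no candidate is scored against its size. The long tails can't change your verdict. Run it as written.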